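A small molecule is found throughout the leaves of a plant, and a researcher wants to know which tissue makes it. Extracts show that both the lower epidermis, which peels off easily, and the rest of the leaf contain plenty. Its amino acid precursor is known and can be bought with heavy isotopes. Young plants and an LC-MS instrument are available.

Consider how labeled product comes to be in a tissue:

Amount measured = synthesis + import − export − breakdown or leakage.

Incubating separated tissues removes import, but can greatly enlarge the losses. Isolated lupin epidermis loses nearly all its alkaloids within hours, so a major producer can appear inactive. Analyzing the medium may not help, since cells may have died or metabolized the product. Trust an isolated tissue only after comparing its unlabeled product before and after incubation.

It follows that tissues should stay together during labeling. This restores import, which must be distinguished by timing and independent evidence.

1. Feed whole detached leaves continuously through the petiole. For lupin, use 5 mM ¹³C₆,¹⁵N₂-L-lysine in water. Give controls unlabeled precursor.
2. Harvest at least three leaves each at 0, 6, 10, 18 and 24 hours. Early samples catch the product before it spreads.
3. Peel only at harvest, immediately freezing peel and remainder separately in liquid nitrogen. The remainder includes upper epidermis. For mesophyll with some veins, freeze a portion on a slide over dry ice, upper side down, and scrape the exposed tissue.
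4. Measure labeled precursor and both forms of product by LC-MS, normalized to tissue mass and an internal standard.
5. Compare labeled product abundance and percent labeling, 100 × labeled / (labeled + unlabeled). A source should tend to lead in both, although a large existing pool lowers the percentage.
6. Check supply. If the leading tissue holds no more labeled precursor than the rest, better delivery is an unlikely explanation.
7. Because rapid import can still mimic synthesis, confirm the location by quantitative PCR of pathway genes in fresh tissues or by early mass spectrometry imaging.

These conditions rest on limited evidence from narrow-leafed lupin, so pilot the timing in your plant. Downstream products may need longer feeding.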